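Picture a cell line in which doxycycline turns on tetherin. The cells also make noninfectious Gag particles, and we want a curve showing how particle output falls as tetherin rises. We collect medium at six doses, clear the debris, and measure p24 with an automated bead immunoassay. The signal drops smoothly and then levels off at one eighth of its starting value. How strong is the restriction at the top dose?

Most people would divide the first reading by the last and answer eightfold. But think about what the beads capture. They bind p24 whether or not it ever left the cell in a particle. As tetherin rises, particles vanish from the medium while free antigen may keep arriving, until it makes up most of what we measure. The curve can flatten even though particle release is still falling. So eightfold is probably the least the effect could be, and the answer might be a few tens of times. A more sensitive instrument would have the same problem.

To find out, we set aside some medium from every dose and spin equal volumes at 23,000 g for three hours. We assay the starting material, the pellet and the liquid above it, and make sure no antigen has gone missing. Then we redraw the curve using pellet p24 divided by cellular Gag.

Some groups see a large discrepancy and others do not, so run this comparison in your own system. Keep the original curve only if a similar proportion pellets at every dose.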